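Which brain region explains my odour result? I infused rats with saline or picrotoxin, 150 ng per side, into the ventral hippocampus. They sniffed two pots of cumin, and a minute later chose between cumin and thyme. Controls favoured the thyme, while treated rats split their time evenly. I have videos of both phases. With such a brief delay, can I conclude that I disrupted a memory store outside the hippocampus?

That conclusion could mistake seizure-related effects for forgetting. Although called subconvulsive, this dose can cause wet dog shakes in most rats and reduce sampling, even without stressors or at 100 ng. Rescore your videos for shakes, twitching and convulsions, and compare initial cumin sniffing between treatments. Unless the deficit survives without signs or reduced sampling, report impaired novelty preference and name both confounds.

Nor does a brief delay exclude the hippocampus, since dorsal inactivation can impair object recognition at one minute. Laboratories disagree, and odours may differ, so pilot doses and add a muscimol inactivation condition yourself.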